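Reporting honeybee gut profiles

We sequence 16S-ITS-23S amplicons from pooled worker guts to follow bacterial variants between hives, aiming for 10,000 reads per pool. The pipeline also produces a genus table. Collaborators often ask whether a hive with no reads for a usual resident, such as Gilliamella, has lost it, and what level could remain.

1. Do not convert the zero into 3/N. That assumes normal recovery, whereas long amplicons can miss a genus at 10% or more while detecting it in other hives.
2. Send the same extract for short-read 16S sequencing with known positives and extraction blanks. This is the decisive step, because different primers give missed strains another chance.
3. While waiting, classify the raw reads and review unassigned variants and related genera, since software can discard or misname sequences. Finding nothing does not clear the PCR.
4. Put a mock of bee isolates through the complete protocol. Findings differ between laboratories, so we must check ours. A pass covers only those isolates.
5. Mark the zero as false if short reads show the genus clearly above the blanks. Otherwise, quote their validated detection limit as a share of 16S copies, because that sensitivity has been tested.
6. Without confirmation, give the read count and write "not detected; may still be abundant". Label hive prevalence as a minimum, because some negative hives may be carriers.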